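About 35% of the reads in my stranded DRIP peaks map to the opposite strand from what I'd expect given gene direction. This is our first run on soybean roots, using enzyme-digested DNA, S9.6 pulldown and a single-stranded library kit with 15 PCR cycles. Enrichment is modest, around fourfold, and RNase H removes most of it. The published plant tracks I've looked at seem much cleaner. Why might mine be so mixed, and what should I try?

Most likely you're sequencing both DNA strands. After restriction digestion, duplex flanks keep the displaced strand attached to the R-loop, and a single-stranded kit captures both after denaturation. Background adds to this, although at fourfold enrichment it would put only about 12% of reads on the opposite strand. Check which enzyme you used, too, as S1 nuclease, dsDNase and Fragmentase can weaken enrichment and distort stranded maps.

Check the kit's read orientation, remembering that the hybrid's DNA is the template strand, then inspect isolated, highly expressed genes:

- If even strong peaks are evenly mixed, suspect carryover. Use frequent cutters such as MseI, DdeI, AluI and MboI, or gently sonicate to about 250 bp before the IP. You can also remove the displaced strand with mung bean nuclease, which largely spares the hybrid. Use 5 U per 100 µl overnight at 37°C, then purify and sonicate. The dose may need adjusting for soybean, so check that positive loci survive.
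- If weak peaks are the worst, suspect background. Start from cleaner nuclei, add a wash and keep only RNase H-sensitive peaks.
- If opposite reads form distinct, RNase H-sensitive peaks, they may be real. Antisense R-loops are common in plants, especially near transcription starts.

Remove duplicates and use uniquely mapped reads, given soybean's duplicated genome. Run a published dataset through your pipeline too, as its tracks may be more heavily filtered.

Next time, compare digestion with sonication on one prep, each with an RNase H control, and check enrichment by qPCR first. If the strands stay mixed, DRIPc-seq reads the RNA directly, though it needs RNase III treatment to limit double-stranded RNA background.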